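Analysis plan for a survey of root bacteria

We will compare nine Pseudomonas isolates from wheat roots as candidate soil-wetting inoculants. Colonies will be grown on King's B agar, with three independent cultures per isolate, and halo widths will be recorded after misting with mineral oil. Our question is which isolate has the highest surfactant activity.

Halos arise from surfactant acting beyond the colony, while extracts sample the colony itself. On 1.5% tryptic soy agar, these measurements can favor different staphylococci. That may not carry over to Pseudomonas, so we will start by checking their agreement.

Unsprayed, water-rinsed colonies will be vortexed for 10 seconds in 500 µL of sterile water. Extract activity will be scored as the one-minute diameter of 20 µL drops on Parafilm M, with water and 1% SDS controls. We will retain both rankings if they diverge beyond replicate error, and every claim of "most active" will specify its assay.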